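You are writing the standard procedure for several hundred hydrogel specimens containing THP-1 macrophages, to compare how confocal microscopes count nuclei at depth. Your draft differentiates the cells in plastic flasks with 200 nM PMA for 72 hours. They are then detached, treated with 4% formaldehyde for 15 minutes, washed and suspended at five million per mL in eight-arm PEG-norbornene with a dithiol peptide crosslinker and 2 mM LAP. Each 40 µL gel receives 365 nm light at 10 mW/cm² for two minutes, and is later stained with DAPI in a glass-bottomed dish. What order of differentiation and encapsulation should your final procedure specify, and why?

What your specimens need to provide is a stable, reproducible field of nuclei, and the formaldehyde step determines which concerns apply. The cells are fixed before they meet the gel precursor. Radical damage, ultraviolet stress and changes in macrophage phenotype on moving from plastic into PEG would matter in a living culture, but they have no real bearing on counting fixed nuclei. Differentiating inside the gel would add days of culture for hundreds of specimens, during which division, death and clustering could make the counts less uniform.

Detaching PMA-treated cells can lose a fair share of them, but you set the concentration afterwards, so this affects yield without changing the nominal density. Five million per mL gives 200,000 cells per gel and a characteristic spacing near 60 µm, comfortably larger than a nucleus. Occasional touching cells present the same challenge to each microscope.

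The chemistry is also compatible. Washing removes free formaldehyde that might react with the peptide's thiols, and 2 mM LAP with 1.2 J/cm² at 365 nm is an ordinary cure. At that concentration LAP absorbs only about a tenth of the light over a millimetre, so the gel should set throughout. DAPI is added later, which spares it from bleaching during the cure, and it is small enough to diffuse readily through the network.

Settling could confound counting at depth, but cells sink at roughly micrometres per second, and thiol-norbornene gels typically set within seconds of illumination. With ordinary mixing and casting, that displacement is small against the thickness of a 40 µL gel.

Keep the order you drafted: differentiate in flasks, detach, fix, wash, encapsulate, then stain with DAPI. Differentiating and fixing first lets you cast a known density of stable nuclei into every gel, which is what the microscope comparison needs. I see very little reason to doubt this sequence.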